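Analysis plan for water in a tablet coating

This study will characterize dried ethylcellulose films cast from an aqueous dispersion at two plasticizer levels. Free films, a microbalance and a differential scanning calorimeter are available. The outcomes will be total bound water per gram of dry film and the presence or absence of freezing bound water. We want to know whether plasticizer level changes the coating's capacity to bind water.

The primary analysis will use films immersed in excess water for one week. Wetting in the pan is quicker, but it allows too little contact time in surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C. Scanned promptly, those films show less bound water and, even down to −60 °C, lack the peak near −45 °C that soaking reveals. The extent of this effect in ethylcellulose is not established, so each soaked specimen will be paired with a freshly wetted one of similar total water content.

All specimens will be weighed dry and at loading, with the difference taken as total water. Each pair will undergo identical scans between −60 and 60 °C at 5 °C/min, with peaks read on cooling. Bound water will equal total water minus the free water derived from its freezing peak. A smaller or absent cold peak in the freshly wetted partner will show that preparation matters.

Companion specimens will be weighed daily, and continued gain will rule out an equilibrium claim. Plasticizer levels will be compared using the soaked specimens, with immersion time tabulated.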